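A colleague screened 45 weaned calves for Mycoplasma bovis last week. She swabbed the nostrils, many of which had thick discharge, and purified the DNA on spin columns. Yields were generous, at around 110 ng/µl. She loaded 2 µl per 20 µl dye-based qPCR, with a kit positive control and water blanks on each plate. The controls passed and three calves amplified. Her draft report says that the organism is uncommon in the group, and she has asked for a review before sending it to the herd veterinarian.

The draft should wait until the negatives have been tested at a tenfold dilution. The kit control shows that the reagents work, but it says nothing about amplification in calf extract.

Columns can leave nasal material strongly inhibitory. With sheep nasal swabs, diluting can multiply the number of positives severalfold, because the delay removed exceeds the 3.3 cycles lost by adding less target. That evidence is limited and may not transfer to cattle, but her own extracts can settle it. Her input of about 220 ng per well adds to the concern, though DNA itself is an unproven cause and there is no validated limit.

I recommend the following work.

1. Dilute all 45 extracts, one part to nine parts water, and run each beside its neat partner. Specific amplification with the expected melt peak in either well counts as positive.
2. For double positives, calculate ΔCq = Cq(diluted) − Cq(neat). Values well below the magnitude of the standard curve's slope, roughly 3.3, show inhibition.
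3. Tally calves detected only after dilution and those detected only neat, and let that balance set the working dilution. ΔCq alone omits completely suppressed samples. If none is rescued and ΔCq is about 3.3, neat template was the right choice.
4. Quantify inhibited samples as ten times the diluted estimate, after a spike or another dilution shows that the diluted well is free of inhibition.
5. Check some positives and negatives with an independent conventional PCR suitable for M. bovis. Sequence the products, since a 16S band could come from another mycoplasma.

The revised report should describe nasal shedding only. Dilution cannot recover organisms that the swab never collected, and many carriers could still be missed. If the veterinarian needs carriage, request deep nasopharyngeal swabs, which in sheep give more target with less background and inhibition.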